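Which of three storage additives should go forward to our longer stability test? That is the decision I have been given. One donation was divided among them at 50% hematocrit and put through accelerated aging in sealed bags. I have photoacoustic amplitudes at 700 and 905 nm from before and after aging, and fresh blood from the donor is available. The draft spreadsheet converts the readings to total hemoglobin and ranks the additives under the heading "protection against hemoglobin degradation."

These amplitudes arise when hemoglobin absorbs a light pulse, warms slightly and launches a pressure wave. They therefore depend on where light travels as well as on how much pigment is present. Lysis reduces scattering, which may be why concentrated blood loses about a percent of its apparent hemoglobin per percent of cells ruptured, even with all the hemoglobin preserved. The spreadsheet's "degradation" could really be membrane failure.

For each bag, I will correct for fluence and gain, solve the two equations P = εHb·a + εHbO2·b with the appropriate extinction coefficients, and sum a and b to get T. Taking T0 from that bag before aging, I get a provisional lysed fraction of 1 − T/T0.

The relationship is not well established, and aged cells in additives need their own calibration. I will prepare 0–30% lysate mixtures in each additive and use their curves to correct my figures. Spun hematocrits and an independent hemoglobin assay will show whether the aged bags really lost cells while keeping their pigment. If so, I will recommend the additive with the least lysis, treating differences within replicate scatter as ties.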